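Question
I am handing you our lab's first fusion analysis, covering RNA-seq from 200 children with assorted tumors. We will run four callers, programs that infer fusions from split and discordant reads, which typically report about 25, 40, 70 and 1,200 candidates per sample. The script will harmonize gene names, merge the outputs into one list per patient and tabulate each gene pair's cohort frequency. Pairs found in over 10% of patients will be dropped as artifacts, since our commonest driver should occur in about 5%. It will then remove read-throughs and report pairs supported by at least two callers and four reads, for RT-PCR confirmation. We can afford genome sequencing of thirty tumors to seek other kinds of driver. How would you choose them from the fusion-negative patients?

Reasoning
Choosing the thirty assumes that fusion-negative means no convincing fusion was detected, so the route to that label needs tracing. Name harmonization should help callers agree. Read-through removal could lose an occasional fusion between neighbouring genes, and the support thresholds could miss weakly expressed ones. Those are ordinary sensitivity limits, and genome sequencing is a reasonable way to recover such cases.

Merging has a less obvious effect. Each patient's list is a union dominated by the caller reporting about 1,200 candidates, against at most about 135 from the other three together. Cohort frequency is calculated from that union, before any evidence threshold. A single weak call from the noisiest program therefore counts as much as a fusion supported by all four.

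A true driver at 5% occurs in ten children. Stray calls of the same pair in just eleven of the other 190 would push it above 10% and delete it from everyone, including the ten real carriers. Purely random noise would rarely hit one pair so often, but false calls are not random. Sequence similarity recurs across samples, and reads from an abundant fusion can leak between multiplexed libraries. A permissive caller is the most likely to report either.

The later requirement for two callers and four reads cannot help, because the pair has already gone. RT-PCR tests only survivors, so it could confirm every reported fusion while the loss remains invisible. The negative group could then contain whole sets of children with familiar drivers, and choosing tumors whose histology most suggests a missing driver would concentrate the spending on them.

Whether this has happened is unknown, but the vulnerability is clear and cheap to remove. No tumors should be chosen from the list as currently defined. The script should apply the caller and read thresholds within each patient first, then calculate cohort frequencies from the supported calls. Any restored fusions go to RT-PCR. The thirty should then come from patients who remain negative and have no known driver, spread across the unexplained tumor types.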